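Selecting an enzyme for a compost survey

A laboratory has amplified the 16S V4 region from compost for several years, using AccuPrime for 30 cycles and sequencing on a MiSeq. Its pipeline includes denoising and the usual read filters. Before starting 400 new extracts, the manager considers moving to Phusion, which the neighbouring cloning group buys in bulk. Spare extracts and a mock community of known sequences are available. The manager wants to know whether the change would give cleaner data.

Most people would compare fidelity ratings and order Phusion. Those ratings describe misincorporated bases, about nine tenths of which denoising removes anyway. They do not predict chimeras, which form when an incomplete product primes on another organism's gene, and which often escape chimera callers. An enzyme can halve base errors while raising chimeras nearly tenfold.

Amplify the mock and some compost extracts with both enzymes at 30, 25 and 20 cycles. Build all two-parent chimeras of the mock references, and flag reads at least three bases closer to a chimera than to any single reference.

Chimera percentage = 100 × flagged reads / total reads.

Calculate base errors on the unflagged reads, before and after denoising, and check what share of flagged reads the routine caller catches. Choose on chimeras, denoised errors and usable yield, with the fewest cycles that supply enough product.

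Expect AccuPrime to make fewer chimeras, although the evidence is narrow and buffer or cycling conditions may alter the order. If the enzyme changes, establish a new quality baseline.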